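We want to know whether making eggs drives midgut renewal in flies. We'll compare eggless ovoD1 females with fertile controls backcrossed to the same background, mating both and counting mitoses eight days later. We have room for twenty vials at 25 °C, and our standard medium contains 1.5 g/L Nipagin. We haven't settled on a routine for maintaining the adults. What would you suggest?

A reviewer would ask first about genetic background, which your backcrossing addresses. I would ask what else disappears when you remove the eggs. A manipulation can reach an animal indirectly, by changing the place where it lives, and that indirect effect is then credited to its physiology.

Your eggless females will have no larvae in their food, just like virgins. Virgin vials can develop a microbial slime on standard preserved medium, probably because the surface is left unworked. The stress raises gut renewal and can obscure the increase caused by mating. If the larval explanation is right, sterile females should be vulnerable even though they have mated. Their counts would rise towards those of fertile flies, and you might decide that egg production is irrelevant, or even that it restrains division.

Since that is an extrapolation, test it before fixing your routine. Keep a few vials of each genotype for eight days at the density and transfer interval you would prefer, and tilt them under a lamp daily to look for a wet, mucous coating. Clean surfaces in both genotypes, and low counts in virgins kept alongside them, would justify keeping your recipe.

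If a coating forms, double Nipagin to 3 g/L for both genotypes, matching the solvent, and give both fresh food every day or two. The dose hasn't been optimised, so verify that it prevents the film, that both genotypes survive normally and that the controls lay as usual. Agree in advance to exclude coated vials and report them by genotype. Don't accept equal renewal as an answer until you know that the vials without larvae stayed clean.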